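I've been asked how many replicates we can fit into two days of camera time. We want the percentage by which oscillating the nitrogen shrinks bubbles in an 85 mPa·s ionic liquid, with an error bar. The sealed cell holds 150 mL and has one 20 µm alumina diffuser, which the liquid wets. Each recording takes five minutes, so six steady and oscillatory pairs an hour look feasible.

Before counting pairs, I should ask whether each starts from the same state. Treatment and control share one piece of hardware, and every control but the first follows a treatment. If a treatment leaves the hardware changed, those controls are partly treated, and repetition only makes the wrong answer look precise.

Here the diffuser is what changes. After oscillation in a viscous, wetting liquid, its steady bubbles come out about 25–45% smaller, probably because reverse pulses pull liquid into the pores and narrow them. That lasts half an hour, or possibly until it is dried. My pairs would understate the oscillator's effect, and they wouldn't be independent either.

So the number of replicates is the number of times I can start dry, and every baseline has to precede any oscillation. I'll set up under steady flow and tune the oscillator with the cell isolated. Once size settles, I'll take all the steady recordings over 40 minutes to estimate drift. Then I'll switch, match mean outlet flow, let size settle again and record oscillation for another 40. Each run yields one reduction, 1 − O/S, from the oscillatory and steady number-mean diameters.

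With drying time, I'll budget for two runs a day, four in all. Between runs I'll drain, clean and dry the cell and diffuser, then confirm that the original baseline returns.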